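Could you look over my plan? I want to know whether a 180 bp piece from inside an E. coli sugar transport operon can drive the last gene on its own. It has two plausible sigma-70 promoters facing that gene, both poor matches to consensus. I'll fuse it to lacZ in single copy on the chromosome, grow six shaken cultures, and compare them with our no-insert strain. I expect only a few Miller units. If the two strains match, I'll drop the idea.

A match would not justify dropping it. In this kind of reporter, the no-insert strain can read about twice as high as a fragment whose promoters are dead. Real activity can fill that gap and leave the strains level, however many cultures you grow.

1. Locate both −10 elements and change the conserved adenine at −11 to thymine. Build each single mutant and the double, preserving length and junctions.
2. Assay these alongside the intact fusion and the no-insert strain in one host, with at least three independent cultures apiece.
3. Estimate activity as the intact mean minus the double mutant's mean. Its standard error is √(SE₁² + SE₂²). The single mutants show which element contributes, though their effects need not add up.
4. If nothing falls, report no activity detected from those elements. Then map start sites or retest without repression, since the promoter could be elsewhere or switched off.

Until you have the mutants, record a match as unresolved. If mutation reproducibly lowers the reading, call the fragment active, even if it never beats the no-insert strain.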